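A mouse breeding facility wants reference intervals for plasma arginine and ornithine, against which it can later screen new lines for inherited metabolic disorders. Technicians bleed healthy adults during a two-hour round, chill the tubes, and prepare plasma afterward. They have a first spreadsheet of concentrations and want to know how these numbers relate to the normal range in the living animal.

Suppose arginase converts a concentration x of arginine after collection. Each molecule yields one ornithine, so measured arginine equals circulating arginine minus x, while measured ornithine is approximately circulating ornithine plus x.

Even with clean, iced blood, two hours can bring arginine beneath 20 µM and ornithine beyond 150 µM. Since x varies between tubes, no constant corrects it. It must be minimized, so collect again, centrifuge each tube at once, and quick-freeze the plasma.

This mechanism is likely, but the evidence is limited. Estimate x yourself by splitting draws between immediate and delayed separation.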